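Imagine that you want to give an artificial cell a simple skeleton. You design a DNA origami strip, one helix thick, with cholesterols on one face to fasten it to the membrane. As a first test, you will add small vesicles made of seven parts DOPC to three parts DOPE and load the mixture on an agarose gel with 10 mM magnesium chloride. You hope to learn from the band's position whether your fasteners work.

Before you read that band, make a strip with no fasteners. In this much magnesium, origami can attach to these vesicles anyway, so a slower band is ambiguous. Laboratories don't all get the same answer here, and what we have is pictures of gels, so find out for yourself. Run the bare strip with and without your largest dose of lipid, in your normal buffer, with no added salt that might conceal the effect.

If it shifts, take magnesium out of everything, including the gel and the tank. Put origami and vesicles in 50 mM HEPES, 500 mM NaCl, pH 7.6, and repeat the control. Check the fold by atomic force microscopy and by a single sharp band without lipid.

Now, why would bare DNA stick to a membrane? Most likely the doubly charged ion forms a bridge between the DNA and the lipid headgroups, although these gels don't prove that mechanism.

You can decide without knowing. Keep your buffer if the bare strip ignores the vesicles, investigate other causes if it shifts both ways, and otherwise test your fasteners on intact strips without magnesium.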